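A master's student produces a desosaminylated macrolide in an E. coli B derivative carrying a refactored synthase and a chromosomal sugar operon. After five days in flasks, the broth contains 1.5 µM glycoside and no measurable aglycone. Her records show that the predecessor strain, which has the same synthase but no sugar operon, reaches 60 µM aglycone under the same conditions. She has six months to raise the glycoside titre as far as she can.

**1. Most people would begin by improving the synthase. Why is that a weak first move?**

It treats complete conversion as proof of ample sugar, overlooking that the sugar pathway can itself lower polyketide output. Test this with molar concentrations from matched cultures:

R = (glycoside + remaining aglycone)/(aglycone without sugar genes).

Her R is 1.5/60, or 0.025. A value so far below one makes sugar metabolism the priority. Its reciprocal suggests about fortyfold room for improvement, without predicting what she will achieve.

**2. What should she build, and in what order?**

The most valuable step is to inactivate rmlC, wecDE and vioAB, where present, since they drain TDP-4-keto-6-deoxy-D-glucose. She must retain rmlA and rmlB to make that precursor. This alone may raise titre tenfold or more.

Next, she should test a plasmid with extra sugar genes in the deletion host. She should not count on lighter expression to rescue output, as fewer copies can lower titre while the drains remain.

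Last, she should tune an editing thioesterase and restore the synthase's native docking domains. Each is likely to give less than twofold, but those gains can build on the larger one.

**3. How should she measure progress, and how certain is the benefit?**

She should prepare for a 10- to 20-fold rise by covering 0.5 to 30 times the parent titre, or 0.75 to 45 µM, extending to 150 µM for stacked changes. That means running her normal dilution with further tenfold and hundredfold dilutions. An amino sugar alters ionization and partitioning, so glycoside and aglycone need separate calibrations and recovery checks. She should compare every build with its parent in biological triplicate, select on absolute glycoside titre and recalculate R.

The expected gains rest on limited flask evidence, and the loss of output is unexplained. Benefits would be smaller with R near one, no competing pathways, or a sugar made from another precursor.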